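Under a time-lapse microscope, a dividing cell hit by stress may slip into rest and survive. If it stays classified as "dividing," it improves that group's survival figure. The gap between resting and dividing cells narrows, and rest appears less protective than it is.

Immune cell counts can mislead more completely. When researchers deplete dendritic cells in inflamed mouse lungs, one kind declines while another accumulates, leaving the tally nearly flat. Both measurements put populations with different fates under a single label.

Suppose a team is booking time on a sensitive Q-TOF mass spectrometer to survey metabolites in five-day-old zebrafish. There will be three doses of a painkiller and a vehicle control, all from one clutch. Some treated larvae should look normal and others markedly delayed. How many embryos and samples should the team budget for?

The budget depends on whether "treated" also covers different fates, because averaging across them mutes the strongest response. Normal-looking fish could hide delayed ones much as the newly resting cells hide the vulnerable dividers, making the drug seem uniformly mild. And while a movie can be reclassified later, fish ground up together cannot.

Fortunately, one larva can yield as many quality-filtered chemical signals as ten. Laboratories have had mixed results, so the first booking should compare one, two and ten per tube. If singles perform well, start about 16 embryos per condition in individual wells, or 64 altogether, plus spare controls for a pooled quality reference. Score survivors and extract each separately in 500 µL of 80% isopropanol. Analyzing 8–12 per condition, normal and delayed alike, means booking 32–48 samples, plus blanks, a dilution series and about five reference aliquots per batch.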